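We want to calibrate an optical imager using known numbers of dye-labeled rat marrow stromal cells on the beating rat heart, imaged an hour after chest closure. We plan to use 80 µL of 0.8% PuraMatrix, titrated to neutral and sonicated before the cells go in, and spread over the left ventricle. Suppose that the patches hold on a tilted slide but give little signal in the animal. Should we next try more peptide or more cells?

Before changing either amount, consider when your gel forms. You are making it assemble in a tube, dispersing it, and then asking it to hold together on a moving surface. Wherever a coating gets its strength from setting in position, the pieces of an earlier setting are probably a poor substitute, and a stationary test may never load them enough to show it.

Your titration is that earlier setting. Neutralizing PuraMatrix makes dense aggregates and raises cell death. Sonication brings viability back, but almost all of the resulting material is lost from the heart within an hour. You would be calibrating against cells that have left, and underrating your imager. Extra cells would leave too, while peptide at 1.2% or above harms viability within ten minutes.

What I'd try next is dropping the titration. The mixture will sit at pH 4–5, but these cells survive that as well as saline for an hour, and body fluids presumably neutralize it after application. Take 26 µL of sonicated 2.5% stock and add 14 µL of sucrose solution, concentrated enough to give about 10%. With the heart exposed, combine this with cells in 40 µL Hanks' solution and apply dropwise. Confirm retention independently, for example by donor DNA, before building your calibration curve.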